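An immunologist who places single cells in tiny antibody-catching cups naturally assumes that each cup collects its occupant's output. During loading, however, antibody wanders through the shared liquid and settles in other cups, making non-secretors look positive. A soluble blocker added beforehand intercepts it. In general, a mobile signal identifies its source only if its escape is prevented in time.

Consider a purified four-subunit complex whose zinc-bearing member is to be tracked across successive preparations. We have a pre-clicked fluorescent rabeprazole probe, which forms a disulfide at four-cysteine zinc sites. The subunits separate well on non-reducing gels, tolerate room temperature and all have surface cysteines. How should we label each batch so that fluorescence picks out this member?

Several potential receivers again share a solution with one source, and whichever catches the signal will resemble its producer. The zinc site corresponds to the secreting cell, and the surface thiols to the other cups. By attacking the disulfide, they can free the probe or acquire it. The true band would fade as others lit up, and a good batch might be rejected.

The solution is to cap the receivers with N-ethylmaleimide (NEM) before probe arrives. Unlike the immunologist's blocker, which must be washed out because it competes for the real signal, NEM stays in. Zinc largely shields its own cysteines from alkylation while allowing them to capture probe.

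Dilute the complex to 0.2 mg/mL in 50 mM Tris, 150 mM NaCl, pH 7.5. Incubate 10 µL with 10 µL of fresh 40 mM NEM for ten minutes at room temperature, and no longer, because shielding is incomplete. Add 10 µL of 3 µM probe, followed 2.5 minutes later by non-reducing sample buffer.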